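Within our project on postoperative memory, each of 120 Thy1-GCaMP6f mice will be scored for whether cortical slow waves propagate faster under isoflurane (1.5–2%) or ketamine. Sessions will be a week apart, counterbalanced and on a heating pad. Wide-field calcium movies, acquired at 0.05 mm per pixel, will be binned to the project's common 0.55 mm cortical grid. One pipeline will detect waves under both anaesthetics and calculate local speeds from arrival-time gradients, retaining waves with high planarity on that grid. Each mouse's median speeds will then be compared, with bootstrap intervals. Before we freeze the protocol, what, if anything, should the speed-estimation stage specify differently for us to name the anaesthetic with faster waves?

Going from 0.05 to 0.55 mm merges 121 pixels into each site, leaving roughly nine sites across a 5 mm hemisphere. A front travelling at 30 mm/s crosses one in about 18 ms, against under 2 ms for a native pixel. For a broad, smooth wave, binning therefore helps me by reducing noise and lengthening the delays. Indicator lag largely cancels if it is spatially uniform.

But I cannot assume equally smooth waves under both drugs. Isoflurane at this dose can produce burst suppression, with activity potentially starting at several places, whereas ketamine tends to give more regular oscillations. If fronts curve or collide within a millimetre, binning blends their arrival times into a shallow gradient. Speed is its reciprocal, so flattening an 18 ms delay to 9 ms doubles the estimate, which could rival the drug difference.

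Would the planarity filter protect me? It operates after the telltale structure has been averaged away, so a complex event could pass as a fast plane wave. Using one pipeline does not equalise that error when the inputs differ. Nor do 120 mice and bootstrapping, which would simply tighten the intervals around it. Counterbalancing, a week of recovery and warming deal reasonably with order, carryover and cooling.

The information I need is still in the original movies. Differences between adjacent native pixels would be too noisy, but I can interpolate arrival times between frames and fit gradients over small neighbourhoods. A true plane wave should keep its speed as the neighbourhood grows, while a blended one should drift.

I would calculate planarity and speed from the unbinned movies, using local fits about 0.25 mm wide, and only then summarise on the common grid. Name the faster anaesthetic only if the paired ranking holds with fits from 0.15 to 0.55 mm. Unequal binning bias is an unproven risk, but I think it plausible enough to change the protocol.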